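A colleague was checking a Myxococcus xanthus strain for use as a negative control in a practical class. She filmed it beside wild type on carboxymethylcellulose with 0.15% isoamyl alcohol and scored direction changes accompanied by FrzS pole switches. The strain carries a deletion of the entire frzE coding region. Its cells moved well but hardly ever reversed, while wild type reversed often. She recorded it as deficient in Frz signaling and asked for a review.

Accept her reading and use the strain as the negative control. Rare reversals can reflect excess signal when a strongly stimulated pathway has lost its brake but kept its kinase, as appears to happen in FrzE receiver mutants. Her deletion removes all of FrzE, including the kinase, so there is no FrzE activity to run too high. A dose series and an amplifier deletion are unnecessary for this purpose. She should report verified reversals divided by tracked time for both strains and use the deletion's rate as the class baseline.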